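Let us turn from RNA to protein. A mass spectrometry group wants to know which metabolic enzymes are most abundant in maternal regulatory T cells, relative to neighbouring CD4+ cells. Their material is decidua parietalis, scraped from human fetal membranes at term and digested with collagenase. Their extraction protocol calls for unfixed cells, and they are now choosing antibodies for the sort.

Sort the Tregs as CD25-high CD26-low, and compare them with the whole CD25-low/intermediate population, leaving space between the gates. Save CD25/CD127 gating for blood, since here it would omit CD127-positive Tregs from your proteome. Let PD-1-high cells stay in the comparator too. Those lacking FOXP3 are most likely ordinary effectors, and removing them could make enzymes of activation appear regulatory. Not every laboratory finds the same advantage for CD26, so compare both Treg gates for purity and recovery in a fixed aliquot stained for FOXP3 and Helios.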